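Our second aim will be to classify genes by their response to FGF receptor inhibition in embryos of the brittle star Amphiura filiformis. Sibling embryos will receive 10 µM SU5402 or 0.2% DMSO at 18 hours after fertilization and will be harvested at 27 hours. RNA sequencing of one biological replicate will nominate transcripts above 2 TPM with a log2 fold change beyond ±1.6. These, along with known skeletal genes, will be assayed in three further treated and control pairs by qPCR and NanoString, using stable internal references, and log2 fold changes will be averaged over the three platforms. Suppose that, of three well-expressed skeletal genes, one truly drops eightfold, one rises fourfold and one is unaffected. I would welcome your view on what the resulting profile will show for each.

The transcripts start in whole embryos, so skeletal RNA is pooled with RNA from every other tissue. That dilution affects abundance but leaves the ratio intact for a gene confined to skeletal cells. A change could be masked if the same gene were also strongly expressed elsewhere, but I take your stated changes to be per embryo. Losses during extraction and reverse transcription should be similar for a given transcript in both samples, and so largely cancel.

At sequencing, each transcript becomes a share of the total, so a large change in the rest of the RNA pool would shift every ratio. To push the fourfold rise below your 1.6 cutoff would take a bias of 0.4 log2 units, or about 30%. That is unlikely from a nine-hour treatment affecting a minority of cells, although noise in one replicate could do it. Either way, known skeletal genes go forward regardless of nomination, including the unaffected one. The other two platforms use stable references, so only a third of any sequencing bias reaches the average.

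At detection, the reduced transcript could sink into NanoString background, compressing its apparent fall. The remaining eighth would have to be close to the negative-control counts, which is unlikely for a well-expressed gene. Imperfect qPCR efficiency is similarly minor: treating 90% efficiency as perfect doubling would turn a true −3 into roughly −3.2. All three platforms thus estimate the same ratio, and averaging their logarithms is reasonable.

I expect the profile to show about −3 for the gene that drops eightfold, about +2 for the gene that rises fourfold, and about 0 for the unaffected gene, each within roughly a few tenths of a log2 unit. They should be correctly classified as downregulated, upregulated and unchanged in response to SU5402.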